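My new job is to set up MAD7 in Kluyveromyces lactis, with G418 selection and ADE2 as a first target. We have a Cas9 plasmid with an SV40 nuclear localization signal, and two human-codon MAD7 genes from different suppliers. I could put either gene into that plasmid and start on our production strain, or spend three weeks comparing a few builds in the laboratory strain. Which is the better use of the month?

The quick route treats two things as interchangeable: proteins sharing a tag, and genes sharing a translation. Neither is guaranteed. An add-on proven with one protein may let another down, and synonymous genes can perform quite differently in otherwise identical constructs.

So I would be betting on both SV40 and an arbitrary supplier. If I lost, I'd see few edits and probably blame the production strain.

Both bets can go wrong in Komagataella phaffii. There SV40 is fine for Cas9 but usually leaves MAD7 close to useless, while the host's Set7 signal brings editing up to between a fifth and nine-tenths of colonies, according to the human-codon version. No one has explained this, so it tells me what to test in K. lactis without telling me the winner.

I'll take the three weeks and make four builds, putting each gene with SV40 and with Set7. Using one ADE2 guide, I'll record transformant yield, score 40–70 colonies each and sequence several red ones. Whichever gene and signal win will go into the production strain together, unchanged.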